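A solid support offers a great many charged, oily and hydrogen-bonding sites. Each is weak, but together they can hold a dissolved substance as effectively as a specific partner does.

Molecular tweezers provide an example. These synthetic compounds prevent proteins from pairing, and can be tested by asking whether a bead-bound protein still captures its partner. Some adhere to the beads and seem ineffective, possibly because they are depleted from solution or anchor the partner. Any assay on a support can be reporting on that support.

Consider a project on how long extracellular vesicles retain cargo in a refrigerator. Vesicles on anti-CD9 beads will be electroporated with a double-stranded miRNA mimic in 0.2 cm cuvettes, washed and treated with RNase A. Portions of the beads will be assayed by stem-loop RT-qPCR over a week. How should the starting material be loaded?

Once again, a dilute molecule encounters a surface that is assumed only to carry things. The antibody beads correspond to the pull-down beads, and the mimic to the tweezers. Because some adsorbed mimic withstands washing and RNase, the starting content will read high. The time course could then describe RNA on beads and be mistaken for retention inside vesicles.

Tweezers can be tested in solution instead. Here the support can be kept, provided that it is blocked before the cargo arrives. Resuspend the vesicle-coated beads in half the final buffer volume, add poly(A) RNA to 25 µg/mL, and wait five minutes at room temperature. Without removing it, add the remaining buffer and mimic to 10 ng/µL. Compare 0, 1 and 3 kV/cm, since 3 kV/cm (600 V) tends to outperform the customary 1 kV/cm. Store the best-loaded preparation alongside identically blocked, unpulsed beads, and assay both at every time point.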